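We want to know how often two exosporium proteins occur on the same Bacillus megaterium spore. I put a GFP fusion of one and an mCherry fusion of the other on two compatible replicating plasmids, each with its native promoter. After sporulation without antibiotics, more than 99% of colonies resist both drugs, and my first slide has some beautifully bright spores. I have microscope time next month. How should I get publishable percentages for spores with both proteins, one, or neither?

Rebuild the strain before that session. Plasmid-borne fusions can leave a substantial share of spores dark even at your level of marker retention, and two plasmids give a mixture of double, single and absent labeling. Your percentages could therefore describe the vectors more than the proteins. Resistance establishes only that a viable spore carried the markers, while fluorescence needs the mother cell to make a protein that matures, assembles and stays attached.

1. Integrate both fusions in tandem, in single copy, at a neutral site such as the amylase gene, with a terminator between them. This is the most important change. Expect dimmer spores but much more even labeling, typically over 90% for an integrated fusion.
2. Preserve each gene's promoter and ribosome binding site, because swapping them can swap localization patterns.
3. Prepare at least three independent spore batches. Include untagged spores for thresholds and single-color controls for bleed-through.
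4. Pick about 300 spores per batch in brightfield, then assign each to both colors, green only, red only or neither.
5. For each class, report p = class count / n and standard error sqrt(p(1 − p)/n), where n is the total picked. Describe patterns among labeled spores separately.
6. Score your existing strain alongside, and measure resistance in those same batches. Dark spores beyond the drug-sensitive fraction cannot be put down to marker loss.
7. If the integrant still lacks a color in many spores, image sporulating cells to see whether expression, assembly or retention fails. Check for adsorption with unfused fluorescent proteins.
8. Test each fusion in its deletion mutant, with the untagged gene as a control, before calling it functional.

Do not try to rescue the plasmid data with a segregation calculation. The cause of the dark spores is unknown, and the evidence covers only one species, so the side-by-side counts are your check on how large the effect is.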